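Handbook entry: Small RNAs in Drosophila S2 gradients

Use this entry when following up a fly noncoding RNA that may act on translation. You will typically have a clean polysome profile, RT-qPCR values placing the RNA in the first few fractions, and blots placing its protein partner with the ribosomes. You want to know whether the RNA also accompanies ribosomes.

Usual protocols use little or no fixative, so labile RNAs can fall off ribosomes and appear free.

1. Test 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Retention can require about 2%, but fly cells need their own titration.
2. Quench with 100 mM glycine, wash and sonicate in cold lysis buffer, because fixed cells resist lysis while their polysomes survive sonication.
3. Measure the RNA's share at 40S and heavier. Choose its plateau or the highest dose that lyses well, accepting broader peaks, because sharpness does not measure retention.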